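Colocalisation microscopy is meant to tell us whether two proteins occupy the same places. At very high resolution, though, a rare protein yields only a sprinkling of dim spots, whose randomness probably weakens its correlation with its partner. A change in amount can pass for a change in position.

A greenhouse offers a similar trap. Among Arabidopsis families infected with Verticillium fungus, the least stunted may be the most colonised. The probable link is pace of development, since quick growers tend both to keep their height and to harbour more fungus. Each measure rewards something besides the quality that it was chosen to reveal.

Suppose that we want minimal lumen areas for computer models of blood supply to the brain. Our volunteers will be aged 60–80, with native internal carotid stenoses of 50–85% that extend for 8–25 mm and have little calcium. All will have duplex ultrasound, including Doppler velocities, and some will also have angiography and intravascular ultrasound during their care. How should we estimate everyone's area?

Any conversion from velocity to area will be applied to cases that differ in another respect, and may absorb that difference into its answer. Lesion length could intrude as protein abundance and growth rate do, leaving long lesions modelled with openings that are too small.

One might expect a longer channel to slow the jet. Yet in stenoses of at least 50%, from about 7 mm, the opposite can happen, for reasons unknown. At 6 mm², expect roughly 2.4 m/s from an 8 mm lesion and 3.1 m/s from a 20 mm one.

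Measure the entire narrowing, L, in millimetres, during diastole and in the view where it looks longest. With peak-systolic velocity V in m/s, area in mm² is roughly 0.31 × L/(V − 2.02). The formula fails at or below 2.02 and is unstable just above it. Other laboratories' findings are mixed and duplex lengths are unvalidated, so use the volunteers with reference imaging to refit it and check that it outperforms velocity alone.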